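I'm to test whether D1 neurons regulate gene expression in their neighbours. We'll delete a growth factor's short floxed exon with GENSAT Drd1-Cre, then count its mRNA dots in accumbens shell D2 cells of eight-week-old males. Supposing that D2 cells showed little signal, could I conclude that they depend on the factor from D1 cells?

That argument needs the driver to stay within one lineage, and markers often turn up where nobody surveyed. In fly embryos, Eagle supposedly marks four neural stem cells per half-segment, but the thorax hides a fifth. If D2 cells ever expressed Cre, I'd be mistaking their own deletion for communication between cells.

This driver can remove a floxed mRNA from most shell D2 neurons, and whether that reflects early recombination or indirect regulation is unresolved. So I couldn't claim dependence.

I'll first establish the loss against D2 cells in Cre-negative mice, reading both cell types against germline nulls, where a fifth of cells may still score positive. To test dependence, I'll propose deletion restricted to adult D1 cells, validated with those same controls.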